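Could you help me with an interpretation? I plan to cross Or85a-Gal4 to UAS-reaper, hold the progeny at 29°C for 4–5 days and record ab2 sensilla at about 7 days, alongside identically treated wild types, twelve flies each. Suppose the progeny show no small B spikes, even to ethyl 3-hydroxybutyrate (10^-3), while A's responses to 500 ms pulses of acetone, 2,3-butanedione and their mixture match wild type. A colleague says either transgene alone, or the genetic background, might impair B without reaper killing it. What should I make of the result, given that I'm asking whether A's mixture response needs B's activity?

The inference requires that B be inactive while A's response is measured. The colleague's alternatives concern how B became inactive. Reaper, an insertion effect and genetic background would all leave A responding without B's spikes, so parental controls would identify the cause of the silence without changing that test. For background to mislead, it would also have to alter A by just enough to conceal the loss of B's contribution, while leaving both single-odor responses normal. Such a coincidence is unlikely.

A more relevant concern is residual activity, since several days of reaper expression need not kill every neuron. However, ethyl 3-hydroxybutyrate at this dilution should drive a functional ab2B at roughly tens to over a hundred spikes per second, giving tens of spikes in a half-second pulse. Small spikes can be obscured during intense A firing, but they should be evident at rest and with this B-preferring odor. Their absence in the recorded sensilla is good evidence of functional loss, whether or not the cell body remains.

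Saturation could also conceal an effect. A can fire at roughly 250 spikes per second or somewhat more, or about 125 per pulse, and a strongly saturating stimulus could mask modest inhibition from B. This would matter only if the mixture held A at its ceiling throughout, which nothing given indicates and the recorded rates will show. Timing poses little difficulty, because electrical interaction between neighbouring neurons acts within milliseconds, far faster than the 500 ms pulse.

The result supports the conclusion that A's response to this mixture does not require B's spiking activity at the concentrations and duration tested. Any mixture interaction most likely arises in A itself, plausibly at its receptor. Describe B as functionally silenced or absent. Gal4-only and UAS-only controls, with a cell marker, are needed only to claim that reaper killed it.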